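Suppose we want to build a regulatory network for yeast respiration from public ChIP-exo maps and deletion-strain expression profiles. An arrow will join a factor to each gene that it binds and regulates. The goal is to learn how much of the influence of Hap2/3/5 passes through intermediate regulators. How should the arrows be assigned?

Keep candidate arrows to factor-dependent genes with proximal motifs, even without peaks. A peak requires both occupancy and detection, so recovered arrows equal true arrows times the fraction detected. For Hap2/3/5, ChIP-exo can detect only about two-thirds of occupied sites, and missed sites adjoin dependent genes about as often as sites with both peaks and footprints. Each lost arrow therefore inflates the apparent role of intermediates.

Consult other good ChIP datasets first. They can restore most omissions, though two negatives cannot exclude binding. If known targets remain absent too, require footprinting or motif mutation before rerouting a candidate through an intermediate.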